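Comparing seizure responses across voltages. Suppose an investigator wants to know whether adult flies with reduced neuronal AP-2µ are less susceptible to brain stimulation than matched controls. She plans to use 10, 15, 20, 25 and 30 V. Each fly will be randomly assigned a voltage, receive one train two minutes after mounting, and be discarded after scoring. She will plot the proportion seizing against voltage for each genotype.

Before interpreting such a plot, ask what each animal experienced ahead of the stimulus being scored. When the same fly is taken up a voltage ladder, failure to seize need not indicate a high threshold. Few AP-2µ knockdown flies seize on a ladder from 5 to 30 V, although most do on one from 20 to 30 V. The likely explanation, which is not established, is the schedule, since the lower start brings extra trains, more time mounted and more monitoring pulses. A resistance claim based on a ladder therefore calls for both schedules side by side.

Here, each fly receives one train at the same short interval after mounting. An animal tested at 30 V has the same history as one tested at 10 V. There are no earlier steps to influence the response, whether through stimulation or elapsed time, and the genotypes can be compared directly.

The work proceeds in the ordinary way.

1. Rear both genotypes under the same conditions, and match them for age and sex.
2. Define a seizure and a technically acceptable recording before starting.
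3. Randomize the voltage assignments and intermix the genotypes within each session.
4. Mount each fly, deliver its train at two minutes, and score the recording without knowing the genotype.
5. At each voltage, divide the number seizing by the number validly tested, and calculate a binomial confidence interval.
6. Plot both sets of proportions and compare them, for example by logistic regression on voltage and genotype.
7. If a curve rises through one half within the tested range, estimate the voltage at which half the flies seize.

A lower curve for the knockdown would mean lower susceptibility to a single train under these conditions, and a higher curve would mean greater susceptibility. The investigator should carry out her design as planned and compare the two curves.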